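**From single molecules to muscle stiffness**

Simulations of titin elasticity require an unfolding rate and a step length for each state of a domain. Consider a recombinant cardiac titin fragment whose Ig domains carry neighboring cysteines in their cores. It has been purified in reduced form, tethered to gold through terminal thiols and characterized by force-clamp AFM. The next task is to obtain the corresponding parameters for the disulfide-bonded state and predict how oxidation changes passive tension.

The prediction depends on actually making that state. Even days in 0.3% hydrogen peroxide can leave core cysteines predominantly reduced, probably because the fold shields them. Parameters from such material would understate the effect of oxidation.

The remedy is copper catalysis. Protein free of reductants and chelators is held overnight in 1 mM CuCl₂ and 0.3% peroxide, with aliquots at 4 °C and room temperature to establish whether warming is required. Exposure to 20 mM TCEP on ice for 30–60 minutes then regenerates the tethering thiols without opening well-buried bonds. Size exclusion into EDTA-containing buffer removes the reagents.

Before any rates are fitted, conversion is calculated as shortened unfolding steps over all unfolding steps, excluding delayed rearrangements. Reduced domains extend by about 26 nm, and bonded ones by about 6 or 10 nm. Pulses must be strong and long enough to unfold both populations.

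Experience is limited to a few titin constructs, so each new protein is compared with an untreated control for step size, intact mass and aggregation.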